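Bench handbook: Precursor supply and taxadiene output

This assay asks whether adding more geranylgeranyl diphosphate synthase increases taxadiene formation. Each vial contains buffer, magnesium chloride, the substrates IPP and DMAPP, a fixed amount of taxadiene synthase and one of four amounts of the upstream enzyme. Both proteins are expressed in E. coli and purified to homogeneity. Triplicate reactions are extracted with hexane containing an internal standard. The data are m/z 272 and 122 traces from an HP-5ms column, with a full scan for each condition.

1. Establish what could have entered the extract, because that decides whether the selected ions can be trusted. In Nicotiana benthamiana leaves, overexpressing HMG-CoA reductase, particularly the truncated enzyme, raises a native compound that runs just ahead of taxadiene and shares m/z 272, 257, 122 and 107. Such samples need a booster-only control and inspection of m/z 218, 203, 175 and 147. These vials hold purified proteins and defined substrates, with no plant metabolism to make that compound, so ordinary quantification applies.
2. Compare the product's retention time and full spectrum with a taxadiene reference. This is the routine confirmation that you have picked the right peak.
3. Integrate m/z 122 and use 272 as the qualifier. Divide by the internal standard area to correct for differences in extraction and injection.
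4. Convert the ratios to amounts with a calibration curve, staying within its linear range so that high yields are not underestimated.
5. Plot the mean amount against the dose of upstream enzyme. A reproducible rise can be reported as increased taxadiene formation.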